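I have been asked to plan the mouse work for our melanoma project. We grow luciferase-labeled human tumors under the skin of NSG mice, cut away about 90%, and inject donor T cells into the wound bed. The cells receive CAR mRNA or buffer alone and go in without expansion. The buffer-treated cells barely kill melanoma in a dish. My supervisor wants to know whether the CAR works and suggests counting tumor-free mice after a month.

That dish result cannot predict my controls. In nearly resected subcutaneous xenografts, locally injected unexpanded T cells can clear roughly 80–100% of tumors without a CAR, leaving almost nothing to improve at one month. Their effect comes late, so my primary endpoint will be change in log bioluminescence from the postoperative baseline over days 2–8, imaged every two days, against same-donor mock cells. I will also consider five days of expansion to reduce background clearance. The evidence is thin and concerns glioblastoma, with timing established only for two expanded-cell doses, so I will pilot each donor first.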